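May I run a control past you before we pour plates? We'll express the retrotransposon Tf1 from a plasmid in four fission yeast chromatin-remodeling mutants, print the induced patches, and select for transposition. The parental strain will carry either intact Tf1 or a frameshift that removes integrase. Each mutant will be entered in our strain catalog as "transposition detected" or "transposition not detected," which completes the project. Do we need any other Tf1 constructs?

Removing Tf1 integrase and disabling its active site both reduce transposition to background. The choice between them matters when recombination of the element's DNA copy is used to locate a host defect. There, with plasmid-expressed Tf1 in fission yeast, the frameshift keeps about half of normal recombination and stable, inactive integrase about two-thirds.

Your catalog records only whether transposition occurs, so that difference cannot affect an entry. Print the four mutants beside your existing controls, and score growth against the frameshift background. Go ahead and pour the plates.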